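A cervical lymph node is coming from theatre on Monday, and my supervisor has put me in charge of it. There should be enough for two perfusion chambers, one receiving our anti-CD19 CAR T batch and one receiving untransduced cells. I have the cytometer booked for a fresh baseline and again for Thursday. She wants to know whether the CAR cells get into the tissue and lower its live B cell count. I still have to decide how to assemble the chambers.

Ordinarily I would sandwich the pieces between collagen sponges, but that lets lymphocytes rinse out and costs viability. I will set them in 0.5% agarose at 40 °C instead, then start perfusion.

On Tuesday I will add T cells to the medium with the tissue still embedded. The gel sounds impassable, but I can expect a few CAR cells inside by Thursday, and fewer live B cells than in the control. Since this rests on limited evidence, I will count cells shed into the medium and verify entry in sections.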